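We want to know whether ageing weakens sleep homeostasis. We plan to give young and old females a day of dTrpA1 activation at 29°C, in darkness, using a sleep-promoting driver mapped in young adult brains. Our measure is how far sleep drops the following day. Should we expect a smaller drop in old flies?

Possibly, but consider that your label was mapped in one tissue at one age. Elsewhere, labels often catch other cells, whose behaviour passes for the target's. A mouse reporter for innate lymphoid cells also lights up T cells, inflating their count.

Your stowaways would be ventral nerve cord neurons, and their ageing could masquerade as failing homeostasis. The drop can depend on different cells from the induced sleep, probably cord cells, though the evidence is from a single driver.

At both ages, run flies with and without tsh-Gal80, alongside parental controls. Check that GFP vanishes from the cord but not the target, and test Gal80's effect on each phase separately. Treat the drop as potentially homeostatic only if it survives.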